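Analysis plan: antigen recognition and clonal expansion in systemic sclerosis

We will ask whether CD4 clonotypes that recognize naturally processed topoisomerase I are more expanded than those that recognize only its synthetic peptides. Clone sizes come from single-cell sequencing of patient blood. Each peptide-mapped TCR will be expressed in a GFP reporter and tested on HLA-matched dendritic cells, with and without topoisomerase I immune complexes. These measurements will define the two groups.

Group assignment will begin with class II blockade versus isotype, both at 10 µg/mL, on unloaded as well as loaded presenters. Dendritic cells contain topoisomerase I and may present it unaided. Classification by fold induction could thus place true responders in the peptide-only group and distort the expansion comparison. Each reporter will also be tested on same-donor PBMCs, which may have a lower background.

Using percent GFP-positive cells, we define A as loaded minus unloaded, and B as unloaded isotype minus unloaded blockade. Replicates and an irrelevant TCR will determine cutoffs.

Clonotypes with a blockable, above-cutoff A on either presenter will count as recognizing processed protein. Those with only a high B will be retained as possible endogenous responders. The peptide-only label will require low baselines and complexes shown to activate another reporter. Lines active without presenters will be flagged as tonic.

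Clone sizes will be compared with the possible endogenous responders first included in the processed group and then omitted. Their frequency cannot be predicted, and confirming them will require knockdown and additional donors matched solely at the restricting allele.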